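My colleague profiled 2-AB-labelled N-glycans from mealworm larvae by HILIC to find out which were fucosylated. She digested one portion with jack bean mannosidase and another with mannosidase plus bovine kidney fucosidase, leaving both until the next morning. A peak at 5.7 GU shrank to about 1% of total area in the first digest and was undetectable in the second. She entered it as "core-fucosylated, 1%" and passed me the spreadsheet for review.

Neither the assignment nor the abundance is ready to approve. Core fucose does not stop mannosidase from trimming the arms, whereas terminal GlcNAc does protect its arm. The kidney enzyme can bring along up to about 0.2% β-N-acetylglucosaminidase, which could have uncapped this small peak by morning. It would then vanish whether or not it held fucose.

She should begin by reading the enzyme certificates and widening her candidates to cover substrates of every listed side activity.

The essential experiment is a digest with glucosaminidase alone, run in parallel with mannosidase alone, fucosidase alone and a no-enzyme control. If this partly mannosidase-resistant peak responds to glucosaminidase, it bears terminal GlcNAc.

She should then trace where the area goes. Man4GlcNAc2 with one more GlcNAc runs near 5.7 GU and drops to about 5.2 on losing it. The size of that step proves little, since removal of core fucose also subtracts about 0.5 GU. Nor does Man1GlcNAc2 at about 2.6 GU in the double digest help, because both routes lead there.

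The other essential check is a mass spectrum, since terminal GlcNAc does not exclude fucose. The residues add 203.08 and 146.06 Da respectively. If fucose is confirmed, that finding stands and she can investigate its linkage.

Contamination remains an untested explanation until she challenges her lot with a GlcNAc-terminated standard lacking fucose, reproducing her substrate amount, enzyme dose and timing. Should it lose GlcNAc, she needs to redo the digest with recombinant fucosidase, or shorten it while verifying that a fucosylated standard is still cleaved.

For now, the entry should say that the peak resists mannosidase, may end in GlcNAc, has no established fucose and may have been lost through contaminating glucosaminidase. It must come out of the fucosylated total. She should also replace the 1% with the undigested value, because she measured only what mannosidase left behind.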